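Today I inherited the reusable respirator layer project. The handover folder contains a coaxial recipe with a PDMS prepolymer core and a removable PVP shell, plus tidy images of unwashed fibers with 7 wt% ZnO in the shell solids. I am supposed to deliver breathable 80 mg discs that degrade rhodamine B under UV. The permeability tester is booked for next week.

These images only tell me that the PVP held its shape. With ZnO next to uncured PDMS, the cores may merge into a nearly impermeable skin once I dissolve the shell. The reason is uncertain, and losing all but about 1 wt% of the oxide would not save them.

I will change the order so that the silicone sets first. That means spinning with plain PVP onto mesh at 100 °C, curing there for 24 hours, and doing three ethanol rinses. Each supported disc then goes into ZnO in isopropanol. Supplying 10% of 80 mg takes 8 mg, and dividing by 0.2 mg/mL gives 40 mL. I will also try 4% and 14%. Grafting takes two hours at 365 nm and 5 mW/cm², followed by rinsing and drying.

Next week I will image the washed discs and look for mask-like flow, about 80–180 L/(m²·s) at 100 Pa, with several blanks to show the scatter. Rhodamine comes afterward, since even a blocked disc could fade it. I want the smallest dose that adequately outperforms an irradiated blank. Filtration gets a separate test.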